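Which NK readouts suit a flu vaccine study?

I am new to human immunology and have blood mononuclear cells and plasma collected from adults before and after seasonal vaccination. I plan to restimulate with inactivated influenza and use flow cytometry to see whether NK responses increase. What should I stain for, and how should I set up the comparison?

People usually stain CD107a and CD25 in pooled serum, whose existing antibodies elevate both, leaving little vaccine effect. CD25 tracks IgG and type I interferon, but not detectably IL-2.

For cellular effects, compare antigen-induced IFN-γ at baseline and two weeks, using one serum lot both whole and protein G-depleted. Analyze cytomegalovirus-positive and negative donors separately.

For antibody effects, hold baseline cells constant, swap in their donor's before and after plasma, and measure CD107a by vaccine type. Intramuscular vaccines can boost it, though reports are mixed, so test which way yours goes.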